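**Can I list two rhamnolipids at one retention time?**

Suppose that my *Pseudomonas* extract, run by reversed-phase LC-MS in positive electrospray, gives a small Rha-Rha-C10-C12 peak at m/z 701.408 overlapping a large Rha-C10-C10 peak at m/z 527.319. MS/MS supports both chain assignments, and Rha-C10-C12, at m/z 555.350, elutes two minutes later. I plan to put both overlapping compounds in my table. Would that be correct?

**Best answer**

Yes. A weak di-rhamnolipid signal is suspect when it appears only beneath the mono-rhamnolipid with identical chains. That happens in Arctic *Pseudomonas* extracts, where NMR of the purified peaks finds just mono-rhamnolipid.

Your overlapping compounds have different chains, and adding or removing rhamnose cannot turn C10-C10 into C10-C12. Their masses differ by 174.089 Da, whereas a rhamnosyl residue accounts for 146.058 Da. The relevant partner of your di-rhamnolipid is Rha-C10-C12, which elutes well away from it. This is ordinary chromatographic overlap, so list both compounds.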